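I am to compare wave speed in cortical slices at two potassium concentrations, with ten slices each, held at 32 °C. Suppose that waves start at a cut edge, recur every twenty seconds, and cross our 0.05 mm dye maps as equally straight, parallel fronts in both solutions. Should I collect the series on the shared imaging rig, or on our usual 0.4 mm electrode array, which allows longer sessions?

The array would have me ranking speeds from widely spaced samples, and such a score can reflect a wave's shape as well as its pace. When a front twists between sampling points, opposing arrival-time gradients probably cancel, so it looks straighter and faster. If one condition has more twisting, the ranking can even flip, and the array's own planarity values won't reveal it.

That requires structure too fine for the array to see. But my fronts are equally straight in both solutions, and that description comes from maps eight times finer than the array. Neither condition has extra bends to be mistaken for speed.

Imaging would cost me recording time for little gain. I'll use the array, detect arrivals identically in both solutions, take speed as the inverse gradient magnitude, and compare slices as usual.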